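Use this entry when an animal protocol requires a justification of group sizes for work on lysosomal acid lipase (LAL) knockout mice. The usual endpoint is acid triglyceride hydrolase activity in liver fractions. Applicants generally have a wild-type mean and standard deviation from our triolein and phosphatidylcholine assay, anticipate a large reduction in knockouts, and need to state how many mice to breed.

1. Settle the emulsion first, because it determines the effect size. LAL is poorly active with phosphatidylcholine alone, and other lipases can leave knockouts near wild-type levels. Keep that formulation for projects on those enzymes.
2. Supply the negative charge LAL needs by combining 300 µM triolein with 45 µM phosphatidylcholine/phosphatidylinositol (3:1 molar) and, optionally, 17 µM bis(monoacylglycero)phosphate.
3. Pilot both formulations on each genotype, because evidence on the extent of masking is sparse. Match detergent and verify lysosomal enrichment, since both affect rates.
4. Include vehicle and 20 µM Lalistat 2, whose difference estimates LAL. Add tubes with 20 µM orlistat to confirm that most of the signal comes from lipases.
5. Request about n = 16(SD/Δ)² + 1 mice per group for 80% power. Take the standard deviation, SD, and genotype difference, Δ, from the formulation you will use, as old values may not transfer.
6. If Δ is close to zero, revise the emulsion or adopt Lalistat-sensitive activity as the endpoint. Extra breeding cannot recover a difference the assay conceals.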